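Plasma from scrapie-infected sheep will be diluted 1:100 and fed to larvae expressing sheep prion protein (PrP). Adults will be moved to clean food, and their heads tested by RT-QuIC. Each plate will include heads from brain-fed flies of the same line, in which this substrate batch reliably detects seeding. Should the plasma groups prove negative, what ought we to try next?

Poor substrate is the natural worry, but your brain-fed controls cover that. What they leave untested is the switch of starting material. An assay can function perfectly and still measure something that a new specimen never produces in detectable amounts.

With deer samples, brain gives flies both seeding and a phenotype, while blood gives only the phenotype, perhaps through low dose or different propagation. Sheep plasma appears similar, on limited evidence, so negative wells could make you abandon informative samples. Change what you measure:

1. Expose PrP and driver-matched non-PrP larvae to test plasma, buffer, and known infected and uninfected plasma, matched for anticoagulant and storage.
2. Track climbing with age in three vials of 15 mated females, recording deaths three times weekly.
3. Check that known infected plasma accelerates decline only in PrP flies.
4. Call samples with that pattern presumptively positive regardless of fly RT-QuIC, and confirm them independently in the sheep.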